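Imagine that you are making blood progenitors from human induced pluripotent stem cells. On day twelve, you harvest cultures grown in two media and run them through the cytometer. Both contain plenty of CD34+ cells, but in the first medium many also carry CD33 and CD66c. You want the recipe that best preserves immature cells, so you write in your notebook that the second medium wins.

What would have to be true for that verdict to hold? Those antigens would have to signal commitment in your dish. We learned that association from postnatal marrow. Go back to the second-trimester human liver, and CD66c is spread widely through the CD34+ compartment, just as CD33 is. The evidence there is modest, and it tells us neither whether those cells engraft nor how cultured cells behave. It does tell us to check.

So measure the two markers separately, together with CD34, CD38, CD45RA, CD90 and CD49f. Block Fc receptors, and let fluorescence-minus-one controls from your own cultures define negative. Find the cells with the most stem-like phenotype before applying any lineage gate. Now count how many of them carry each marker, and divide by their total. Repeat across independent differentiations.

If that fraction is appreciable, your scoring penalized cells you may want, and a depletion column would throw them away. Keep them, sort positives and negatives, and test what each can produce. Then choose your medium.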